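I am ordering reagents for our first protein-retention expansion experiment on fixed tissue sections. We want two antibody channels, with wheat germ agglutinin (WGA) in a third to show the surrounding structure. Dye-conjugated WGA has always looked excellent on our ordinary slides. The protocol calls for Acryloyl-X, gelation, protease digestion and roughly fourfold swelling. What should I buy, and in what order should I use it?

Buy biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore. Acryloyl-X generally holds antibodies adequately through their amines, but WGA is short of lysines and is poorly retained. Your excellent slides therefore cannot predict the expanded signal.

Treat these amounts as unvalidated starting points. Permeabilize gently, stain with 5–20 µg/mL biotinylated WGA at least overnight, and wash well. Apply the modified streptavidin at 10–20 µg/mL overnight and wash again, keeping free biotin out of your buffers. This must happen before gelation, because the streptavidin builds itself into the polymer and records where the lectin was. With antibody staining complete, apply Acryloyl-X, gel and digest. Rinse away the protease, add about 1 µM biotin-coupled fluorophore overnight, wash and expand.

The evidence for WGA loss is qualitative, and laboratories disagree, so test it in your tissue. Include a section with your existing conjugate, plus one lacking WGA to expose endogenous biotin and nonspecific binding. Choose exposures only after these have expanded.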